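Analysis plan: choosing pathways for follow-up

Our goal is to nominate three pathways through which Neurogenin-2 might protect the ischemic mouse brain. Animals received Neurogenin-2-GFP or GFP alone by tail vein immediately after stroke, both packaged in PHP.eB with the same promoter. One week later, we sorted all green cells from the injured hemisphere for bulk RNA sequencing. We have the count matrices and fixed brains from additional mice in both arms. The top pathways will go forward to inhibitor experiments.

Pathway ranking depends on first establishing which cells each library contains. A reporter can label injured vessels extensively while a matched transcription factor vector labels mainly neurons. That difference alone would look like suppressed angiogenesis and enhanced synaptic signaling, even if no gene changed within any cell type. Whether Neurogenin-2 behaves this way is uncertain, so each arm will be mapped directly.

We will stain the fixed brains for GFP and cargo with CD31, NeuN, GFAP, Iba1 and Olig2. Fractions and densities will be recorded for the core, infarct border and opposite hemisphere.

If composition differs, the existing contrast will be reported as confounded and will not determine inhibitor choices. We will instead collect cells by identity, such as CD31-positive endothelium irrespective of fluorescence, and compare treatments within each type. Each vector's own yields will set pool sizes. Populations lacking GFP will be tested for cargo transcripts and vector DNA before any response is called indirect.

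Only within-type changes will nominate pathways. Any claim that cells became neurons will require independent lineage tracing.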